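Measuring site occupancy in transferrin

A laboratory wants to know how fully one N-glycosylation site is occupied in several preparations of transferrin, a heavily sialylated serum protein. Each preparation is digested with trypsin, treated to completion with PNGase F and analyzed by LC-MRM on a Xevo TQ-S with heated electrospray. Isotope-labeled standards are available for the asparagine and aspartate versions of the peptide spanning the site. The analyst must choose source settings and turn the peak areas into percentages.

A glycan attached to a peptide can shed sugars, especially sialic acid, under source conditions that leave the peptide backbone intact. When glycopeptides are measured, this makes large glycoforms appear scarcer and small ones more abundant. On a StepWave instrument, the loss can depend on spraying and drying while showing no response to cone voltage. Such assays call for joint optimization of desolvation temperature, gas flow and capillary voltage against the fraction of parent that loses sialic acid.

Here, however, PNGase F has removed the glycans before injection. Formerly occupied sites now contain aspartate, and unoccupied sites retain asparagine. Neither analyte has any sugar to lose, so ordinary peptide tuning is appropriate.

1. Select two or three backbone transitions for each peptide, and optimize their collision energies using the standards.

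2. Set desolvation temperature and gas flow to the manufacturer's recommendations for the LC flow rate. Adjust capillary voltage for a stable spray, then tune cone voltage and source offset for signal.

3. Separate the two peptides chromatographically. They differ by only about 1 Da, so the isotope envelope of the asparagine form can contribute to the aspartate channel.

4. Add known amounts of both labeled standards, and prepare calibration curves covering the expected range. Convert each analyte-to-standard area ratio into a molar amount.

5. Process a matched aliquot without PNGase F. Any aspartate peptide in this control reflects spontaneous deamidation of unoccupied sites.

6. Calculate occupancy as (B − C)/(B + U), where B is the amount of aspartate peptide after treatment, C is its amount in the control, and U is the amount of asparagine peptide after treatment. Multiply by 100 for a percentage.

7. Include replicate digests and a reference preparation in each batch, and judge differences between preparations against that variability.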